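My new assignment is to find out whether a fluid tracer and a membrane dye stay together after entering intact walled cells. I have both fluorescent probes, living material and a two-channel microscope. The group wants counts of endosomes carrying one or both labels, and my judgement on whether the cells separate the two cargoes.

Ordinarily I would give a brief warm pulse and read single labels as sorting, but unequal passage through the wall could create those labels by itself. I'll therefore hold prechilled cells in both dyes on ice for about 45 minutes, giving each time to arrive while endocytosis is halted, then wash cold and warm them.

That timing rests on limited Chara evidence, so I must confirm recovery and lengthen loading until overlap plateaus. I'll compare warm loading at equal chase times, and propose sorting only for mismatch that survives cold loading and detection checks.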